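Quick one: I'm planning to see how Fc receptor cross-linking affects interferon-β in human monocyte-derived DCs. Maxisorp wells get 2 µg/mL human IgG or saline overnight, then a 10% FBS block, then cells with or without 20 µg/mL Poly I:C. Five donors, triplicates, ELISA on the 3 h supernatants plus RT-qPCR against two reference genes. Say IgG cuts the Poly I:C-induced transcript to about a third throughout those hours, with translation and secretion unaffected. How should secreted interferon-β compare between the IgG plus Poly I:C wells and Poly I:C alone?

If the protein result came out wrong despite clean controls and a clear fall in transcript, the fault would probably lie between secretion and the ELISA reading, which qPCR cannot see. Three hours is early, and a threefold reduction could push a small signal below the quantifiable range. However, interferon-β is a primary response gene, induced within an hour or two, and 20 µg/mL Poly I:C is a substantial stimulus. A sensitive ELISA should cope, provided the Poly I:C wells exceed its lower limit by more than threefold. A weakly responding donor might fall short, but the standard curve would show that.

Secreted interferon could also be lost to the plastic or taken up by cells. Distorting the ratio would require substantially different fractional losses between conditions. Both surfaces are blocked with serum and the incubation is short, so that is unlikely.

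Immobilised IgG might also signal differently from soluble immune complexes, since cells spread on it and cannot engulf it. That bears on how widely the finding applies, but the transcript reduction in these wells is already given, so it cannot alter this comparison.

The supernatant accumulates protein made from the transcript over the whole interval. With about a third as much message throughout, and translation and secretion unchanged, the IgG plus Poly I:C wells should contain about a third as much interferon-β as Poly I:C alone, a reduction of roughly 65 to 70%. Absolute levels will vary among donors, but the within-donor ratio should follow the transcript.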